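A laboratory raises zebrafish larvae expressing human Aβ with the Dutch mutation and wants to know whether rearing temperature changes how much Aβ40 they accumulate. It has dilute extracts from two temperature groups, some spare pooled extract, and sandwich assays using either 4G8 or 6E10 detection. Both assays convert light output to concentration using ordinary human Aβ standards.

In the linear range, signal is S = B + gkC/D, where B is background, g calibrator response, k relative detection of sample peptide, C concentration and D dilution. If quantification requires signal Q, the greatest usable dilution is gkC/(Q − B).

Dutch alters the 4G8 epitope and may lower k, but g, B and Q also differ between assays, so either could win. Titrate the pool in both and choose the greater usable dilution with acceptable linearity and spike recovery.

Reported concentration remains kC. A shared k cancels between temperature groups, whereas absolute amounts require Dutch calibrators.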